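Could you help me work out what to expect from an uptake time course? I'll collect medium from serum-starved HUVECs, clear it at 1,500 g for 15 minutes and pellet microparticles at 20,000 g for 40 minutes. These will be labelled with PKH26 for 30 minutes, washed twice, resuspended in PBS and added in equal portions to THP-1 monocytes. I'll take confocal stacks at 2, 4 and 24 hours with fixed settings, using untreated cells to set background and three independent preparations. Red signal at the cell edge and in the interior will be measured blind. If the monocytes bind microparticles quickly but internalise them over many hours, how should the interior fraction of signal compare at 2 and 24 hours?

I'll start with what ends up in the tube. Serum starvation makes HUVECs shed apoptotic material, and the 1,500 g spin removes cells and most large fragments. The 20,000 g pellet will be a mixture of vesicles, perhaps clumped by pelleting, but equal portions carry the same mixture to every time point. PBS should do little if it is a small part of the culture volume.

PKH26 needs more thought, because it forms aggregates, especially in salt. Some can pellet with the microparticles through both washes, and monocytes can ingest them. Untreated cells won't reveal this. To reverse the trend, though, aggregates would have to dominate the signal and enter early, then leave or be swamped by later surface binding. More likely they would also accumulate inside, which affects how much uptake I can credit to microparticles while leaving the direction intact. I'd take particle-free medium through the same spins, labelling and washes to measure their share.

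The dye also outlasts its carrier and can move into cell membranes. Recycling might return some to the surface, but most internalised label should remain in endosomes and lysosomes over a day. Cell division dilutes the signal per cell without much changing its distribution.

Finally, THP-1 cells are round, with a thin rim of cytoplasm, so some internal puncta will be scored as edge. That compresses the difference, but confocal sections should still resolve a substantial inward shift, particularly with a surface counterstain.

I therefore expect the interior fraction to be clearly higher at 24 hours than at 2 hours, with mainly peripheral signal early, a modest shift by 4 hours and mainly internal puncta late. I'd calculate background-subtracted interior signal over interior plus edge for each cell. Provided the dye-only control is faint, that rise reflects internalised microparticle membrane, though not necessarily intact particles.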